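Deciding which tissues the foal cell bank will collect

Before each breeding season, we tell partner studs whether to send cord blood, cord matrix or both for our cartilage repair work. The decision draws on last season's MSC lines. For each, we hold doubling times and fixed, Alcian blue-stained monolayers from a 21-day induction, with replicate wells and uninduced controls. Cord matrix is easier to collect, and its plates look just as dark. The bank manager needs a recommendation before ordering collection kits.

Base the recommendation on how many lines from each tissue deposit matrix outside their cells. A dark well may contain only stained cells, and choosing on colour could fill the bank with lines that build little cartilage.

1. Hold back any dye extraction, since it erases the evidence of location. Check that staining was at pH 1, which favours sulfated glycosaminoglycans.
2. Code the wells to hide their origin. Photograph them at 10× and 20×, pairing brightfield with phase contrast so that cell borders are visible.
3. Label each field unstained, intracellular, extracellular or mixed. This step matters most. Cell-shaped blue with clear gaps is intracellular, whereas matrix spreads across the gaps and past the cells. Leave clumps unresolved unless their edges show matrix, because piled cells also look dark.
4. Pass a line only if its extracellular stain repeatedly exceeds that of its controls. Dividing total dye by cell count cannot replace this check, as cellular dye remains in the total. Subtracting control absorbance also fails, because induction itself can make cells stain.
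5. Calculate the fraction of induced fields containing blue matrix minus the control fraction. This score is unvalidated, so call differences within replicate scatter ties.
6. Tabulate passes and scores by tissue, leaving out doubling times because fast growth does not indicate cartilage formation. Prefer cord blood in a tie, but retain cord matrix lines that pass, since that source can also yield cartilage.
7. Test the preferred lines for 28 days in scaffolds before dropping either tissue. Assess safranin O, type II collagen protein, type I collagen and mineralisation, including one failed line if there is room. Support for the screen is qualitative and entangled with tissue origin, and it has not been shown to rank lines within one source.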